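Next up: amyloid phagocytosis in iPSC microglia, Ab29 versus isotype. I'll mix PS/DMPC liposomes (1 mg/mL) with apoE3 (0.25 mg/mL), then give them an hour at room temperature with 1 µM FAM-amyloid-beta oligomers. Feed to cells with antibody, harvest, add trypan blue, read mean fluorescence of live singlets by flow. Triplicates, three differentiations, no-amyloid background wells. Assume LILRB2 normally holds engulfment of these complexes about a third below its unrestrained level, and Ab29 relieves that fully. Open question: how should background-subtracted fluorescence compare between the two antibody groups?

I'll start with the arithmetic. If unrestrained engulfment is 1, isotype-treated cells sit at about two thirds, so full relief gives a ratio of 1.5. If I ended up measuring something quite different with clean backgrounds and consistent differentiations, where would it have gone wrong?

My first suspect is the cargo, because nothing separates bound from free amyloid, and the cytometer counts FAM however it entered. If half the isotype signal came through a route that LILRB2 doesn't regulate, the ratio would shrink to 1.25. But the mixture contains roughly 1.4 mM lipid and 7 µM apoE3 against 1 µM amyloid, and oligomers associate with both apoE and anionic membranes. That excess and an hour's incubation favour complex formation. Free oligomers are also LILRB2 ligands, so their uptake need not escape the restraint. I would allow for modest dilution of the effect, without expecting it to dominate.

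Next I wonder whether fluorescence tracks what was engulfed. Trypan blue quenches surface FAM, which matters because Ab29 could change surface binding, and the no-amyloid wells remove autofluorescence. Neither accounts for FAM dimming in acidic compartments or being lost after degradation. Those losses could be substantial, but if both groups lose the same proportion, the ratio survives. To erase the difference, Ab29 would have to make each internalised molecule about a third dimmer, and nothing here suggests such a change in trafficking or acidity. Dimming should mainly cost me signal above background.

I therefore expect background-subtracted mean fluorescence with Ab29 to be about 1.5 times that with isotype, an increase of roughly 50%. Any residual surface signal or unregulated uptake would pull that down somewhat, but the Ab29 group should still be clearly brighter.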